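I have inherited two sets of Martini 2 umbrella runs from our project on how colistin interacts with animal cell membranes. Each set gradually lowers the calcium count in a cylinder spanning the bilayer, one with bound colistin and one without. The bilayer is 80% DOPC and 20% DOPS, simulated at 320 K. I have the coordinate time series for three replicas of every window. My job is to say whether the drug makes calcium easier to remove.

The standard route is to check overlap and convergence and then compare profiles, and its weakness is that an immobilized window can pass both checks. That matters in Martini 2 lipopolysaccharide membranes, where stripping out calcium can freeze the core sugars together with their ions and water. Colistin makes this happen at milder depletion, so there I would inspect density maps and phosphate fluctuations first.

My bilayer, though, is DOPC and DOPS, far above their melting temperatures. It has no lipopolysaccharide, so there is no packed sugar layer to lock up. The standard route will do.

I'll discard equilibration, confirm that neighboring histograms overlap, and combine the windows with WHAM. Then I'll compare the first and second halves of the retained data. Near each minimum I'll fit F = k(ξ − ξ₀)² + c, where ξ is the calcium count divided by the cylinder's cross-sectional area and ξ₀ is its preferred value. If colistin lowers k by more than the uncertainty across replicas, I'll report that it eases calcium displacement in this model.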